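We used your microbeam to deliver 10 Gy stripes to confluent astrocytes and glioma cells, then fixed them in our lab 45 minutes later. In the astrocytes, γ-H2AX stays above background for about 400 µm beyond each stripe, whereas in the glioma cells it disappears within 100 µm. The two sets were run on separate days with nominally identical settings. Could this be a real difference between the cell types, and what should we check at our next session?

Yes, it could be real. Confluent astrocytes are well coupled through connexin 43, which many glioma lines express poorly. However, cell type and day are confounded, so I'd check these in order:

1. Run both types in the same session, alternating at least three dishes of each, with shams, and stain them together. This is the decisive test.
2. Put radiochromic film at the cell plane, matching dish type, medium depth and distance from the collimator. Expose a second piece more heavily to reveal the low-dose tails, which can shift with alignment.
3. Match transport, temperature and time to fixation, ideally keeping dishes warm and still and fixing on site. Moving the medium can dilute secreted signals, so the trip may have shortened either range. To check, compare carried and stationary dishes of both types, each with shams.
4. Give both types uniform doses of about 0.1 to 2 Gy. Glioma cells often have high γ-H2AX backgrounds that could hide a weak tail, and excluding S-phase cells with EdU helps.
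5. If you have spare dishes, try 50 to 100 µM carbenoxolone from 30 minutes before exposure. A shorter astrocyte range would implicate gap junctions or related channels. If it's unchanged, test for secreted factors by medium transfer.

Meanwhile, compare stripe widths in your existing images, as a mismatch would hint at different delivery.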